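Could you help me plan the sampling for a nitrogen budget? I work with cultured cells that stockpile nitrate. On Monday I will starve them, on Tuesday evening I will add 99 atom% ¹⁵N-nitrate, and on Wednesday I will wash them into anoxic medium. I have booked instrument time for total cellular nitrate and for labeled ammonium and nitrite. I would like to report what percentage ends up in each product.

Add one measurement on Wednesday: how much of the stockpile is actually labeled. Leftover nitrate can dilute your tracer to around half, and its products will escape your ¹⁵N assays.

Right after washing, take at least three cell samples per batch and extract them by repeated freezing and thawing. Determine f = ¹⁵N-nitrate / total nitrate in each.

Report each percentage as 100 × excess ¹⁵N gained / (f × total cellular nitrate consumed). Keep the medium nitrate-free so that uptake cannot shift f. Without this correction, you could go hunting for a sink that does not exist.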